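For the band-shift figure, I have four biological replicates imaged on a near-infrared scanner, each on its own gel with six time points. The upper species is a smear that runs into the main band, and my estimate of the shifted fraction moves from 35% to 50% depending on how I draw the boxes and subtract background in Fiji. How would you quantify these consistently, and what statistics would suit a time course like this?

I'd use lane profiles with one fixed rule, since a smear has no natural boundary.

- On raw, unsaturated images, use equal-width lanes and subtract a straight baseline between empty regions. Avoid rolling-ball subtraction, which eats smears.
- Set the boundary on each gel where an unshifted control (ideally phosphatase-treated, for phosphorylation) falls to 5% of its peak on the upper side. Apply that offset from the main band throughout.
- Divide signal above the boundary by total band-plus-smear signal, and check that moving the boundary slightly preserves the trend.

Plot all four replicates with their mean. Use repeated-measures ANOVA with Geisser-Greenhouse correction, matching by gel, then Dunnett's comparisons against time zero. If the conclusion depends on the boundary, report the intensity-weighted mean migration instead.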